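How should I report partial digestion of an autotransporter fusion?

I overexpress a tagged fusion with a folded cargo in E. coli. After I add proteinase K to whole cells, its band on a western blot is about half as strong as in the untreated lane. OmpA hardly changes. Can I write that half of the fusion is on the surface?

**Best answer**

For now, write that exposure is undetermined. A difficult fusion can weaken the envelope enough for protease to reach internal proteins. OmpA may survive almost intact, possibly because it is anchored, while nearly half of a soluble periplasmic protein disappears. Your blot could therefore arise with no display at all.

Probe those same mock and digested samples for SurA. Empty-vector cells won't do, because they lack any damage the fusion causes. Divide treated signal by mock signal to get the fraction remaining for the fusion (F) and for SurA (S).

If F matches S within replicate variation, you have not demonstrated exposure. If F is clearly lower, exposure is supported, and 1 − F/S gives a rough estimate. That correction is unvalidated and assumes that internal fusion and SurA are lost equally, so stay qualitative when S is low.

Confirm by immunofluorescence on unpermeabilized cells, alongside displayed and periplasmic controls. The evidence for this problem covers few constructs, and background loss varies, so measure S for each of yours.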